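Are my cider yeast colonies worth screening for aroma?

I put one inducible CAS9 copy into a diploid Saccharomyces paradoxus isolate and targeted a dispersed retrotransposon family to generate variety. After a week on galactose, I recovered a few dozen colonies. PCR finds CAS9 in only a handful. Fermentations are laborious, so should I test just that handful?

Screen the negatives too. Cutting at repeats can probably drive out CAS9 itself, leaving an already altered genome that then stops changing. Cure the guide plasmid, sequence a few colonies of each kind, and record the change that removed CAS9 separately, since survival selected it.

Next time, try two to four hours of galactose followed by glucose. In diploid yeast, a working expectation is about three alterations per clone with either schedule, and longer exposure mainly kills cells. That number may not transfer to your species, so check it by sequencing some briefly induced clones.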